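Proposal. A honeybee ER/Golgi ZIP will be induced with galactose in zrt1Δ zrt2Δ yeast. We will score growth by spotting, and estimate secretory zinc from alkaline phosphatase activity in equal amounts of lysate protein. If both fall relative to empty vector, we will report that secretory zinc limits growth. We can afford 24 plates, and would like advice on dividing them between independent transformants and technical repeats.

Review. The allocation depends on what the plates must distinguish, and at present you measure only the departure side of a movement. Whatever leaves one pool enters another. The fall and the rise go together, so either will track a growth defect, whichever is causing it.

An active ZIP should thus lower phosphatase activity even if the cells are really suffering from the zinc arriving in their cytosol. More repeats would only make you surer of a possibly mistaken claim. Nor does the uptake defect exclude this. In the one known example, an ER/Golgi ZIP seems to lower secretory zinc, yet the slow growth is probably due to cytosolic excess.

I would use four independent transformants of each strain, with one ZIP and vector pair per plate. Spot each pair in duplicate on plain galactose and on galactose with 20 µM TPEN, a chelator that reaches the cell interior. That takes sixteen plates. Reserve eight for repeating the comparison at a lower dose if the vector strain is inhibited. Only leftovers should go to 3 mM ZnCl₂, since aggravating an existing sickness proves little alone. Make the primary analysis ZIP growth with TPEN against ZIP growth without it. Improvement would favour cytosolic excess, however far the phosphatase falls.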